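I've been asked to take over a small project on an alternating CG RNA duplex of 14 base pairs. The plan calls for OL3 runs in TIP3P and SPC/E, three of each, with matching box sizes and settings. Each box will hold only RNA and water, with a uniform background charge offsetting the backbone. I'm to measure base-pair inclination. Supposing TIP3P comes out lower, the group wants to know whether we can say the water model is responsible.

A water model normally arrives with its own ion parameters, so choosing a different water usually changes two things. With K⁺ around this kind of duplex, those parameters account for much of the higher inclination in the SPC/E setup. If that were my situation, I'd exchange the ion sets both ways at fixed box size and ion numbers before saying anything about hydration.

But my boxes will contain no ions. The background charge is the same in both and has no ion parameters to exchange, so water is the only thing that varies. TIP3P is known to give lower inclination even without ions, and that is the direction I expect.

I'll drop equilibration, leave out two base pairs at each end, and get one mean over the central ten pairs for each run. Then I'll subtract the TIP3P average from the SPC/E average and compare the difference with the scatter among replicates. If it stands clear of that scatter, I'll tell the group that the water model is responsible.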